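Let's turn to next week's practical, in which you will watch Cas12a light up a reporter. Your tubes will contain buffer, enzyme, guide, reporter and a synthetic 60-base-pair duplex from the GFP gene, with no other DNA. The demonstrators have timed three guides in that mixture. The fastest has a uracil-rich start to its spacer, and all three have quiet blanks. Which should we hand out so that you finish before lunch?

Rejecting the uracil-rich guide would cost you your fastest reagent. That worry belongs to samples crowded with unrelated DNA, where guides suffer severalfold different slowdowns even with equally frequent decoy sites. There, you would inspect the first eight spacer bases, favor purine-rich, low-GC seeds and avoid pyrimidine-rich ones, especially those heavy in uracil.

But your tubes hold only the target duplex, so there are no background decoys to detain the enzyme. The demonstrators timed the very conditions you will use. We take their ranking as it stands and hand out the fastest guide.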